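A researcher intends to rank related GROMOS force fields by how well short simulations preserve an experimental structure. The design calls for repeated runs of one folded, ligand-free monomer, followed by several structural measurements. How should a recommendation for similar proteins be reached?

Each measured force-field difference combines a general advantage, a protein-dependent departure with variance P, and run noise with variance W. For n proteins and m replicates, its mean has variance P/n + W/(nm). Repeating one protein never reduces the first term. Here, both proteins and replicates vary more than force fields do, so begin with about five varied proteins in triplicate.

Would more proteins resolve a split verdict? My guess is that a larger set, analyzed with mixed effects, would clarify individual metrics. Trade-offs between metrics will remain. Recommend tentatively, and only where the advantage spans proteins and measurements.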